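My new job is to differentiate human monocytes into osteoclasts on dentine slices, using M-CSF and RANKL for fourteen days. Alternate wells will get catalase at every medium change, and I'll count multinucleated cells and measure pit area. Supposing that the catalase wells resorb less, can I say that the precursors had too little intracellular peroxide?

I'd be inferring an internal deficit from two weeks of external removal. Anything that regulates its own supply can push back in that time, possibly past its starting point.

Catalase stays mainly in the medium, while the precursors have their own oxidases and mitochondria. If those become more active, my explanation could have the wrong sign.

Dendritic cells grown from the same precursors give me grounds for suspicion. Prolonged catalase lowers their medium peroxide yet can raise their internal oxidant signal by more than half, probably by stimulating production. I don't know whether osteoclasts follow suit, so pits alone won't justify the claim.

I'll pair Amplex UltraRed readings of the medium with CellROX readings of the cells, early and late. Then I'll repeat both arms with vehicle or MitoQ, trying doses around 20 nM for one that is tolerated and lowers CellROX. Restored resorption would point to too much oxidant, whereas a further decline would support too little.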